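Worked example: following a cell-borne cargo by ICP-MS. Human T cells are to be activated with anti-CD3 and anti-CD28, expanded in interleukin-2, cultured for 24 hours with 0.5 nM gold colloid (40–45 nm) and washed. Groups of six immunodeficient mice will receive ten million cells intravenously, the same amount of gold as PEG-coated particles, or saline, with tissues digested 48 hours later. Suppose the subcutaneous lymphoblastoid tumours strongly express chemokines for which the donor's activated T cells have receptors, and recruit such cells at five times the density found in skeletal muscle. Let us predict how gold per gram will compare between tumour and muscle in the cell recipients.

Let's follow the gold from the dish. Some enters or sticks to the T cells, and washing removes most of the rest. A particle this size weighs roughly 0.75 femtograms, so an illustrative thousand per cell gives us about 7.5 micrograms per mouse. Even 0.1% of that per gram is measurable by ICP-MS.

Could loading cripple the carriers? Gold of this size is generally well tolerated at such exposures, and it sits mainly in endosomes, away from the migration machinery. Modest cell loss would lower both tissue signals together. To erase the contrast, loading would have to nearly abolish chemokine-directed recruitment, which is unlikely.

After injection, many cells lodge in the lungs and then the liver and spleen, taking most of the gold with them. Division shares particles between daughters without destroying any. Death or exocytosis releases some, but circulating bare particles go mainly to liver and spleen macrophages, while those released within a tumour tend to stay there. Continuous muscle capillaries admit very little, so stray gold is unlikely to close a fivefold gap.

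Finally, digestion with aqua regia recovers gold from both tissues, whichever cell holds it. Residual blood and blank signal matter most for muscle and could compress the ratio somewhat, but little gold should still be circulating at 48 hours.

We therefore predict clearly more gold per gram in tumour than in muscle, roughly fivefold in line with cell density, although the tumour will hold only a small share of the dose.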